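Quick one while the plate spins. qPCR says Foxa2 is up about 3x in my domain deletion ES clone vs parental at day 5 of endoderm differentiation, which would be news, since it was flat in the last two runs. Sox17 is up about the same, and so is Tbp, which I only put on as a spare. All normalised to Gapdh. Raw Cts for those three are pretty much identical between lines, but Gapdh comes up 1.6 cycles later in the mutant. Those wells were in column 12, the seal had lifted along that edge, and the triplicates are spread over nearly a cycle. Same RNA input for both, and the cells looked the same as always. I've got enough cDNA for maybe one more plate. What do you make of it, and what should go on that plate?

It's almost certainly a Gapdh artefact from the lifted seal. A 1.6-cycle delay gives a threefold rise in everything normalised to it, including Tbp. Against Tbp, Foxa2 and Sox17 are flat, matching your earlier Foxa2 results.

If you run the last plate:

1. Load Foxa2, Sox17, Tbp and Gapdh in triplicate for both lines, with no-template controls.
2. Add another reference, such as Rplp0 or Hprt, if cDNA allows.
3. Keep to the inner wells, with both lines side by side, and press the seal edges down firmly.

I expect Gapdh to match. If it is still late with tight triplicates, drop it and use the other references. You could also reasonably save the cDNA, exclude the failed wells and normalise today's run to Tbp, noting why.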